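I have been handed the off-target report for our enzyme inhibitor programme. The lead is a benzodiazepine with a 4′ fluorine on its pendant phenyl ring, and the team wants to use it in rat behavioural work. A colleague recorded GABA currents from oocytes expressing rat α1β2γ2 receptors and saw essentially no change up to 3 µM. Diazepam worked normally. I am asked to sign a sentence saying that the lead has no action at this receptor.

First I need the entire curve repeated in 3 µM flumazenil, to see whether currents drop below those with just GABA and flumazenil. My colleague measured a net effect. Our lead might boost the receptor through the classical site and suppress it somewhere else, and its 4′ halogen makes me more suspicious. Blocking the boost would leave the suppression visible.

I will request 1–3000 nM with and without antagonist, at EC10 GABA, with drugs pre-applied, in at least four independent experiments. Flumazenil must eliminate the diazepam response, and poor washout means fresh oocytes. I will divide each current by its own baseline, either GABA or GABA plus flumazenil, then correct against time-matched controls so that rundown cannot fool me.

If only the flumazenil curve falls, concentration-dependently and with a plateau confidence interval excluding 1, I will write that unmasked inhibition suggests opposing actions. Precedent is slim, so I would check for direct inhibition in benzodiazepine-insensitive receptors. If both stay level, I can sign "no detectable modulation under these conditions" and examine silent binding with diazepam competition.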